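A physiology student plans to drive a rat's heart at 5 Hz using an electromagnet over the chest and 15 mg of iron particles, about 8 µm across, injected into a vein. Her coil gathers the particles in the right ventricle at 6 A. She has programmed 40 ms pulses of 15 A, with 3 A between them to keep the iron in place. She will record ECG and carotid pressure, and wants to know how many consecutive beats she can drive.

**1. What should she expect from this program?**

She should expect almost no captured beats. The 3 A baseline retains the iron but pins it to the wall. Excitation seems to require particles to loosen and then hit the tissue, and pinned particles only press harder. Her fivefold ratio of peak to baseline therefore guarantees nothing.

**2. What should she run instead?**

Above all, the field must be off for most of each cycle. She should collect at 6 A during injection and for another 30–60 seconds, then alternate square pulses of 12 A for 40 ms with 0 A for 160 ms. She should verify that the measured current reaches zero and use a low-coercivity core. Shortening the gaps to save particles would also nearly abolish pacing.

**3. How should she judge the outcome?**

She should count synchronized carotid pulses, because the coil distorts the ECG. Capture will probably fade within about twenty seconds as iron washes out, a cost she should accept. The impact explanation is inferred, but she can test her original program by running it first and switching without reinjection. If capture appears, the waveform was at fault.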